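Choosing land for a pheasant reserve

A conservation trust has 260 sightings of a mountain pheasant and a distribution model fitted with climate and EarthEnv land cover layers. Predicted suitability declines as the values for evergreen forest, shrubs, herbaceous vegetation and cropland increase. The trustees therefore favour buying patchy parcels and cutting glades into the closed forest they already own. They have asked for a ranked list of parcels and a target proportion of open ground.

Both requests assume that the bird favours patchiness, which must be checked before anything is bought or felled. EarthEnv merges several classified maps, so its values reflect their agreement as well as cover. Where the maps conflict, no class scores highly, and a bird living in unbroken but poorly mapped forest can seem to shun every vegetation type.

For each pixel, calculate certainty as C = max(p1, ..., pK), where each p is a land class score. Leave out open water, but include land classes omitted from the model. Map C beside suitability and the candidate parcels, looking closely at steep, cloudy slopes. Then compare C at sightings with C at background points, since no established cutoff exists.

If the best parcels have comparatively low C, the model cannot justify glades or an open-ground target. Real mosaics, vegetation that fits no class and mapping errors all give this pattern. Survey the parcels or inspect independent, finer imagery before ranking them. Also refit with climate alone, and with canopy structure replacing land cover, to see which parcels remain promising.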